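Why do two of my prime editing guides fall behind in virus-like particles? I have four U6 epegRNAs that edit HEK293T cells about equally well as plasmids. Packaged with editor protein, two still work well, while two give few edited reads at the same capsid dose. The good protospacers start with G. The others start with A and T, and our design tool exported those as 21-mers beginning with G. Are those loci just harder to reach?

This pattern can arise when software prepends G for U6 transcription. The overhang probably impairs guide loading. Plasmids compensate through continued expression, but particles deliver one small dose, so some targets lose about three- to fivefold in editing.

Before blaming the loci, rebuild both weak spacers at 20 nucleotides. Keep the native first base, even T, and ideally also try replacing it with G. Make sure the vector adds nothing. Few targets have been examined, so check against your 21-mers at equal, nonsaturating particle doses.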